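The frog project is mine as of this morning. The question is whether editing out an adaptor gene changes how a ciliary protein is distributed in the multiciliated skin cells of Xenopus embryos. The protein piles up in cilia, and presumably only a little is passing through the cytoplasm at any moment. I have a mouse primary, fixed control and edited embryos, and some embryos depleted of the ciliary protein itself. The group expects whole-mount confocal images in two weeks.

Ordinarily I would use a dye-conjugated anti-mouse, but that could leave the cytoplasm dark in every embryo. Since faulty delivery may still supply the cilia, I could wrongly call the mutants normal. Detection has to suit my faintest relevant compartment.

So I'll split the embryos after the primary. One set gets the conjugate, for scoring cilia. The other gets washed, postfixed, reblocked and left in biotinylated anti-mouse (1:250) overnight at 4°C. Next come premixed avidin and biotinylated peroxidase (each 1:100, without azide) for 25 minutes and fluorescent tyramide (1:50) for 20 minutes, with washes between reagents and cold buffer to stop.

First I must pilot this on controls, varying antibody dilution and development until the cytoplasm is clearly visible and the signal is still rising. Those conditions then apply to everything. Depleted embryos should lose that signal, and omitting the primary will expose background from the detection reagents or tissue.

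The reaction is nonlinear, so I won't claim fold changes. Its benefit isn't established for this target, which is another reason to compare both sets.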